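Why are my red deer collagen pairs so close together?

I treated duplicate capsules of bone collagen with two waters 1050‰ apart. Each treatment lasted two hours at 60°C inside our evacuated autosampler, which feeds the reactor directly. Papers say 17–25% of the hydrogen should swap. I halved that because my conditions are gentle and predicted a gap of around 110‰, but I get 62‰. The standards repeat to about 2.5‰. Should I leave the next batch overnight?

Keep the two hours. Your gap corresponds to about 6% exchangeable hydrogen, which is normal for collagen equilibrated online under those conditions. Roughly 5–10% is plausible.

Halving the published range failed because it mostly describes a different technique. Offline samples can re-adsorb water vapour before analysis, which may inflate their apparent fraction. Yours never meet air, so those figures are a poor starting point even after a discount.

For each deer, work out f = (δheavy aliquot − δlight aliquot) / (1050α), and report the fractionation factor α. Your gap gives 5.9% with α = 1, or 5.5% with α = 1.08. Then use δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f), taking δexchangeable as α(δwater + 1000) − 1000.

Your standards look healthy. I would inspect vapour delivery only for fractions near zero, and look for moisture or contamination well above 11%.

Other labs report mixed results, and the moisture explanation has not been directly tested. Repeat a few pairs on another day to establish your own range.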